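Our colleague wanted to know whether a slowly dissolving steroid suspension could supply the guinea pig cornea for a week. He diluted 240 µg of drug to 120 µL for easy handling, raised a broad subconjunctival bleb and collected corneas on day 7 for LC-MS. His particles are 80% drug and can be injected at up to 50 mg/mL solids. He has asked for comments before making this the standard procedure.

The dilution deserves another look. At a fixed dose of slowly dissolving particles, a concentrated deposit can give severalfold higher tissue levels than a broad one. Extra coverage seems helpful, but it may increase removal through conjunctival blood and lymph, and large blebs may reflux.

His minimum volume is the dose divided by both the drug fraction and the solids limit: 240/(0.8 × 50) = 6 µL. He should confirm by assay that the needle reliably delivers the full dose at that volume, then place it anteriorly for the cornea and log any leakage.

Evidence for the benefit is sparse and may not transfer to this steroid or species. He should therefore compare 6 and 120 µL at the same site, with equal drug and excipient masses and an assay sensitive enough for the dilute arm. Measuring the residual depot early and late would help separate initial loss from faster clearance. Until then, low corneal levels would not show that the steroid is unsuitable.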